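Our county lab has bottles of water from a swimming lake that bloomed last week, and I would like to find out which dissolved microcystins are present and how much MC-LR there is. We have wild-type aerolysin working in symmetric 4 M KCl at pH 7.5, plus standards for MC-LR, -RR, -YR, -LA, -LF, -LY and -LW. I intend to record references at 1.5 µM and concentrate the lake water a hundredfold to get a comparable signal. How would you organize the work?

Plan on tens of nanomolar, and try the water unconcentrated. Aerolysin is an efficient trap for microcystins, with residence times reaching hundreds of milliseconds. At your proposed loading, expect two-tier blockades that often persist, leaving fewer events and unclear identities.

1. Add individual standards to cis. Use final concentrations of 50 nM for MC-LR, -RR, -YR, -LA and -LF. Keep MC-LY and -LW at or below 25 nM, because even 50 nM can overload the pore.

2. Build the entire library at 160 mV. Although MC-LR, -RR and -YR resolve best at 100 mV, MC-LF, -LY and -LW exit too slowly there.

3. Examine the unprocessed signal whenever events are scarce. If it steps or stays down, dilute and check the voltage. If single-level events return to baseline, give the run more time. A rate under one per second is fine.

4. Accept durations up to 10 seconds, and collect more than 500 events per congener over at least three pores.

5. Convert events to percentage blockade, 100 × (I₀ − I)/I₀, where I₀ and I are the open and blocked currents. Populations should fall around 40–60%. Fit Gaussians to blockades and exponentials to dwell times.

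6. Pass the lake water through a 0.2 µm filter, dissolve solid KCl to 4 M, and record under the library conditions.

7. Assign peaks mainly by blockade, then confirm them with small, sequential spikes. Neighboring peaks are close and can shift in lake water. Expect MC-RR to give two populations at this voltage.

8. Fit an exponential to inter-event times to obtain frequency. Compare the MC-LR frequency with blanks and a matching MC-LR calibration, diluting any sample above the working range.

9. If you need more sensitivity, 0.15 M KCl in cis against 4 M in trans boosts MC-LR frequency roughly tenfold. Calibrate this separately, as picomolar detection is established only for MC-LR in buffer.

The point where MC-LR starts to overload is unknown, and field validation is thin. Run your own dilution series and check a split sample by LC–MS/MS.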